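Dear colleague,

To catch new histones arriving at a repaired DNA break, yeast researchers use an antibody against an acetyl mark that those histones carry. The signal can stay flat while histones are being laid down, probably because enzymes strip the mark almost as soon as it arrives.

Other yeast researchers stop protein synthesis and ask whether a mutant frees protein from prion clumps. The clumps keep recapturing protein, so real release may leave the soluble pool merely level. In both assays, a steady reading can conceal a busy process. Now consider your proposal.

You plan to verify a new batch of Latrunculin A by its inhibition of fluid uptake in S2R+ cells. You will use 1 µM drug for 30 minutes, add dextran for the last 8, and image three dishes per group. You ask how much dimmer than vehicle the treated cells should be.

You too would be judging one flow from a pool that has two. If filling and emptying decline together, the level may hardly move. Your dextran is the mark or the soluble protein, and its expulsion is the stripping or recapture. Expect little dimming, perhaps none, even from a fully active batch, which you might then throw away.

These cells expel roughly 40% of loaded dextran in 5 minutes. Latrunculin A cuts entry by more than half, but also inhibits expulsion, letting treated cells catch up.

Test the batch with 1–2 mg/mL dextran for 1 minute, keeping drug exposure at 30 minutes. Before interpreting a null, also load untreated cells for 2 hours, wash, and track the first 5 minutes of release with and without drug.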